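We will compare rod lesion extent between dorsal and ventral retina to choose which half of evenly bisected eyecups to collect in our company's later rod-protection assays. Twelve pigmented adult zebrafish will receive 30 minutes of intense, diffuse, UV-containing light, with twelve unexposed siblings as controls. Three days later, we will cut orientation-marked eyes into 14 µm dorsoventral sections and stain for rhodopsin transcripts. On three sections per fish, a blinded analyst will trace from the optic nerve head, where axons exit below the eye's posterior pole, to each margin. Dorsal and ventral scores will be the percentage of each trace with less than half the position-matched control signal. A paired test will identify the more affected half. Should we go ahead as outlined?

Three days after the light exposure, damaged rods will be dying and being cleared while Müller glia and rod precursors proliferate. Regeneration could in principle refill the lesion, but substantial numbers of new rhodopsin-expressing rods take longer to appear, so it should hide little. Rhodopsin transcripts also vary with time of day and can fall in stressed survivors. Position-matched sibling controls and a comparison within each fish limit the first concern, and the second still reflects rod injury, which is adequate for locating damage.

The fish will swim and turn during exposure, so their retinas may not be lit evenly. Diffuse light reduces that variation, and any consistent asymmetry left over belongs to the lesion model we intend to use.

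What about the point where our traces begin? The optic nerve head lies below the posterior pole, making the dorsal trace longer than the ventral one. An even bisection passes through the pole. The strip between the nerve head and the pole therefore counts as dorsal in our scores but ends up in the ventral half we collect. Light damage is often concentrated centrally, so that strip could hold much of the lesion.

Suppose the full arc is 100 units from the ventral margin, with the nerve head at 40 and a lesion running from 35 to 60. We would score 5 of 40 ventrally, or 12.5%, and 20 of 60 dorsally, or 33%. Yet equal halves would contain 15 of 50 ventrally and 10 of 50 dorsally, or 30% against 20%. The ranking reverses. Because the offset has the same direction in every fish, blinding and pairing cannot remove it.

We should change the boundary before going ahead. The mismatch is clear, although whether it would reverse our choice depends on where the lesion falls. We should trace each section from margin to margin, divide it at the midpoint to match the later cut, and run the paired test on those halves.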